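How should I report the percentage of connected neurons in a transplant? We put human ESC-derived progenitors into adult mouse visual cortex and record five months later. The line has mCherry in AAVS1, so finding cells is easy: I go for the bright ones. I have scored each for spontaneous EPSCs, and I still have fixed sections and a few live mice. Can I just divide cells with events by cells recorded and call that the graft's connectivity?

What stands out is that you chose bright cells after five months of differentiation. Reporters can switch off as progenitors become neurons, and AAVS1 does not guarantee protection. If that loss accompanies maturation, your sample favors young cells with few synapses. The evidence is qualitative and sparse, so find out how large the effect is in your mice.

1. Verify that almost all the starting cells fluoresce, and watch a sister culture for fading as it differentiates.

2. Stain your sections for human nuclear antigen or STEM121, together with NeuN or MAP2. Include SOX2 and DCX to mark immature cells.

3. Mark human neurons with the mCherry channel off, then turn it on and classify them as bright, dim or negative. This is the essential step. It gives f, the share bright enough to patch, for each mouse. Use native signal calibrated to live slices, since an anti-mCherry antibody would reveal cells you never saw at the rig.

4. Ask whether mature cells are less often visible than immature ones, adding earlier time points if available. If so, your sampling is biased.

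5. In the remaining mice, include dim cells and fill each with a contrasting dye. Log brightness and position (core or among host cells), and stain to confirm human neuronal identity.

6. Calculate p = f × v + (1 − f) × u, where v and u are the proportions with EPSCs among visible and invisible neurons. Without u, set it to 0 and then 1 for bounds. Hypothetically, f = 0.6 and v = 0.3 permit 18% to 58%, before sampling error.

7. Measure u by patching nonfluorescent cells within the graft and confirming afterward that they are human.

If f is near 1, your simple ratio is fine. Otherwise, report it for mCherry-positive neurons and say that more mature, connected cells may have been missed. Darkness alone does not prove maturity, as human neurons develop slowly, and spontaneous EPSCs could come from either host or graft.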